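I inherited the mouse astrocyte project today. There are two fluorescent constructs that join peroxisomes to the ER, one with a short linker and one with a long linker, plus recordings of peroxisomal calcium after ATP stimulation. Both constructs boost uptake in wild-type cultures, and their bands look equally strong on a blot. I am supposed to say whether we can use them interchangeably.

I can't tell yet, because one might work only while native contacts hold the organelles together. I'll run both, alongside a non-bridging construct, under control and ACBD5 knockdown, verify depletion, and test whether their difference changes across those backgrounds in independent cultures.

Those bands only tell me total protein. A linker could impair delivery or pull peroxisomes toward the nucleus, so I'll compare cells with similar tether signal on peroxisomes and similar peroxisome-to-nucleus distances. This reasoning rests on limited HeLa work, so I need an astrocyte pilot first.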